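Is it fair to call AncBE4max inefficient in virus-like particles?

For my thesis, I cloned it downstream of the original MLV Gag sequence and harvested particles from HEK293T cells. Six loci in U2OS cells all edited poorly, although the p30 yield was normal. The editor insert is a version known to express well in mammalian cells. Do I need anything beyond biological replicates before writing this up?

Yes, you need to test loading. So far you have measured one formulation. Native Gag codons can limit a fusion regardless of how well its editor expresses alone, and normal p30 is no reassurance because the helper also makes empty particles.

Build a version whose fusion Gag uses human codons, with every amino acid, all other fusion elements and the helper preserved. Produce it beside your original, using 3,375 ng helper, 1,125 ng fusion, 4,400 ng guide and 400 ng envelope plasmid per 75 cm² flask. Determine Cas9-to-p30 ratios by ELISA, run dose curves, and compare your six loci pairwise at one matched dose.

Recoding can give around twice the packaged editor, although experience is limited and editing gains depend on the locus. More cargo with more editing means your first construct undersold the enzyme. No extra cargo means you should check fusion expression and the fusion-to-helper ratio. Extra cargo without extra editing justifies examining guide loading, release, uracil repair and deamination.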